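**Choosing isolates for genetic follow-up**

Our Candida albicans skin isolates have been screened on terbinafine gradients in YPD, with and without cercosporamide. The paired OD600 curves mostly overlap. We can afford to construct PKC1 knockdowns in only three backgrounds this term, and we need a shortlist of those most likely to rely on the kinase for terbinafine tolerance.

1. Exclude no isolate on the present curves. Cercosporamide can conceal Pkc1 dependence when paired with terbinafine, and it reportedly makes hypersensitive mutants resistant to that drug.
2. Repeat the screen with staurosporine. It is less selective, but it can reveal the sensitization on which your shortlist depends.
3. Test staurosporine alone in twofold steps from about 5 to 1,000 ng/mL. Use each isolate's highest dose leaving roughly 90% of growth, so that toxicity does not drive the ranking.
4. Grow paired terbinafine gradients for 48 hours at 30°C. Include mildly inhibitory concentrations, which leave room to see enhancement.
5. Subtract blanks and divide by the matching terbinafine-free control to remove the inhibitor's own effect.
6. Look for improved growth with the inhibitor at inhibitory terbinafine doses, which signals antagonism. Evidence for these pairings is narrow, and a successful fluconazole control cannot establish compatibility with terbinafine.
7. Shortlist the isolates with the largest fold decreases in MIC80, the lowest concentration reducing growth by 80%. Because staurosporine inhibits many kinases, the knockdowns must settle whether Pkc1 is responsible.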